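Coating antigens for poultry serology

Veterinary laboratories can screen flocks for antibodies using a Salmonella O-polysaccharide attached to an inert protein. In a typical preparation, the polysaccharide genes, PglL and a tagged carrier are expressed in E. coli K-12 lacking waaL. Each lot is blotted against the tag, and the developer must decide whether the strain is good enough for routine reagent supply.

Although this host makes no native O-antigen, its leftover O-antigen genes can suppress foreign glycosylation. Measure conversion first by dividing ladder signal by ladder plus unmodified carrier on an unsaturated, background-corrected blot. If it is high, keep the strain. If it is low, try deleting wbbH through wbbL, retaining wecA, before adjusting induction. The gain can be large with Klebsiella O2 galactan but is uncertain for this glycan, and pathways borrowing a deleted enzyme may suffer. Compare both hosts under identical conditions for conversion and purified conjugate sugar per litre.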